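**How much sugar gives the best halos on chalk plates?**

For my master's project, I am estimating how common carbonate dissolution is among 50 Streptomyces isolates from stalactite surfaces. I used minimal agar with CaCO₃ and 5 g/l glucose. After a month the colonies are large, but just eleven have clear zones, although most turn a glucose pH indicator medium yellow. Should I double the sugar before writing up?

**Best answer**

Take the sugar out first. Glucose can suppress clearing by cave Streptomyces on minimal agar, enough to conceal the majority of dissolvers. Nobody knows why. Large colonies do not rule this out, and acidifying an indicator medium does not reliably predict a halo.

Your reasoning fits dilute nutrient agar better. There, glucose does encourage clearing, probably because its acids counter ammonia released from amino acids.

I would repeat the screen as follows.

1. Make your principal medium without any sugar. For each litre, weigh out L-asparagine (0.5 g), K₂HPO₄ (0.5 g), MgSO₄·7H₂O (0.2 g), FeSO₄·7H₂O (0.01 g), agar (10 g) and CaCO₃ (2 g). No isolate should be called negative until it has been tried on this.
2. Make a companion medium differing only by 5 g/l glucose, as the occasional strain may require it.
3. If you have shelf space, also pour 1:100 nutrient agar with 2.5 g/l CaCO₃, both with and without 2 g/l glucose. If only one fits, keep the one with glucose.
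4. Spot all 50 isolates on each medium, including your eleven positives. Hold them at 28°C for four weeks with uninoculated plates from every batch.
5. Write down whether each spot grew and, separately, whether it cleared the agar.
6. Calculate the proportion positive per medium, then the proportion positive at least once. Present that last figure as a lower bound.
7. Within each base, compare how many cleared only in the absence of glucose with how many cleared only in its presence. The evidence behind this advice is slim, and this shows the direction for your own isolates.

In the thesis, specify your nitrogen source, since growth on ammonium salts can itself acidify agar. Use "no detectable dissolution" for the remaining isolates and name the media. Halos cannot show that a strain erodes stalactites in place, or that it feeds on carbonate, since agar and asparagine also contain carbon.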